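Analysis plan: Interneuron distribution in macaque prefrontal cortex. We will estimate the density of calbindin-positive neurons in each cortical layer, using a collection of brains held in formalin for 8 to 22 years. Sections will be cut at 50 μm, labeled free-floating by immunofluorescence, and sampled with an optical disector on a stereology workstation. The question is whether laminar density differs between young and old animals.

A disector counts cells inside the section, so staining limited to the surfaces would produce an undercount. In long-fixed human brain, some antibodies label dimly or superficially after one 72-hour incubation, and more rounds of primary improve labeling without retrieval or clearing. That is grounds for testing our macaque material before we count it or exclude any animal.

1. We will select spare sections from both age groups, covering short and long storage times. These will sit in PBS under a 30-watt ultraviolet lamp for 18–24 hours, a treatment that lowers autofluorescence in human sections.
2. We will apply calbindin antibody at its normal dilution for 72 hours at 4 °C, in PBS with 0.3% Triton X-100 and 2% horse serum. After washing and applying secondary, we will inspect the full thickness. Clear labeling throughout will mean that one round is enough.
3. If labeling is poor, we will stain adjacent sections for one round and for three. Each round will last 72 hours and use fresh antibody at the same dilution. Washing and secondary will follow the final round. A further section will be processed without primary.
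4. We will image all three on a confocal microscope with identical settings, at the surface and halfway through. We will judge how well somata and dendrites stand out from nearby tissue, since a brighter image may simply have more background. The control will show signal that arises without primary.
5. If three rounds bring no improvement, we will test antigen retrieval or a different calbindin antibody before using study sections.
6. Once labeling is adequate, we will calculate each layer's density as cells counted divided by total disector volume, treating the animal as the unit of comparison.

If three rounds give better contrast, we will add the six days and stain both age groups on that schedule.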